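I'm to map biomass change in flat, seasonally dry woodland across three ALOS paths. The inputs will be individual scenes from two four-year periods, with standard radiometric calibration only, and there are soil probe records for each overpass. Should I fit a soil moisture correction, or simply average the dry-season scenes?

Slope effects would be the obvious worry, but the ground is flat.

I will be joining paths from different dates, which invites false change wherever wetness differed. With annual mosaics, regression can leave those stripes behind, probably partly because the provider has altered the values, and outlying path combinations have to be downweighted.

That explanation needs an adjustment between the measurement and me. My scenes have had none beyond calibration, so their response to moisture is intact, and I have readings for the right days.

I'll use the ordinary correction, since averaging would only dilute a damp overpass. I'll fit backscatter against soil moisture at stable sites, bring every scene to a common moisture level, cross-calibrate the later ALOS-2 scenes to ALOS at those sites, average within periods, convert to biomass and subtract.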